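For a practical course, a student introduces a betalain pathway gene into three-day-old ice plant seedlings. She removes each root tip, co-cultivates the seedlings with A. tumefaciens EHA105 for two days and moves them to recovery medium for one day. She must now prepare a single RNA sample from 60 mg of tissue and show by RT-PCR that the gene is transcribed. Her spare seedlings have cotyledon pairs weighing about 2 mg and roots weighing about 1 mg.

Most people would first reach for the roots, assuming that expression follows the wound.

Question 1. Why is that a poor choice, and was cutting pointless?

Answer. EHA105 expresses chiefly in the cotyledons of young ice plant, and GUS staining reveals nothing in roots, so a root sample may be falsely negative. Cutting still raises the proportion of expressing seedlings. Wound compounds may stimulate the bacteria while tissue susceptibility sets the location, but that idea is untested.

Question 2. What should she collect, and how much?

Answer. She should remove, blot and immediately freeze cotyledons only. Seedling number equals target mass divided by mass per pair, so she needs 60 / 2 = 30. Around three quarters should carry expressing cotyledons, though perhaps in few cells.

Question 3. How can she make a negative result interpretable?

Answer. She needs a plant reference transcript, no-RT and plasmid controls, and whole seedlings stained after parallel infection with intron-containing GUS. The stain checks both delivery and the organ pattern, for which evidence is still slim.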